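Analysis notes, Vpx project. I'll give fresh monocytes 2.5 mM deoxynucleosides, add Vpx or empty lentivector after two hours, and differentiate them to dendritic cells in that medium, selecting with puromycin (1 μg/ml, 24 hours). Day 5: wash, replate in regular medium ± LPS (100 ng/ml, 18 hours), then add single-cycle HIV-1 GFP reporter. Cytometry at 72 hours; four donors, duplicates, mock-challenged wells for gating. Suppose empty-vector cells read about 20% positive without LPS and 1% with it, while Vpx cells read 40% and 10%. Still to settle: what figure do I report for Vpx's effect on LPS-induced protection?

Your comparison is a ratio of ratios, so what matters is anything that fails to cancel between the arms. Both receive deoxynucleosides, but carryover needn't affect them equally, because Vpx removes SAMHD1, which would otherwise drain the extra dNTPs. However, the cells spend 18 hours in regular medium before challenge, ample time for pools to fall where SAMHD1 is active, and your controls still show a twentyfold LPS block. Carryover is clearly not hiding protection, and higher dNTPs in Vpx cells are part of how Vpx works. Vector exposure and puromycin are shared within each ± LPS pair, so they should largely divide out.

Saturation doesn't quite cancel, because cells infected twice score only once, which matters more at 40% than at 20%. Converting with −ln(1 − fraction positive) gives 0.223 and 0.010 for empty vector, or about 22-fold protection, against 0.511 and 0.105 for Vpx, or about 4.8-fold. That only moves the ratio from 5 to 4.6. Erasing it would require the susceptible fraction to be capped at almost exactly 40%, which nothing here suggests.

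Report that Vpx reduces LPS-induced protection about fivefold, from twentyfold to fourfold (4.6-fold after Poisson correction). Calculate that ratio within each donor and give the geometric mean and interval alongside the four percentages. The tenfold increase among LPS-treated cells includes the twofold benefit Vpx gives without LPS, so it would overstate the specific effect. The rescue is partial, since LPS still cuts infection by 75% in Vpx cells.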